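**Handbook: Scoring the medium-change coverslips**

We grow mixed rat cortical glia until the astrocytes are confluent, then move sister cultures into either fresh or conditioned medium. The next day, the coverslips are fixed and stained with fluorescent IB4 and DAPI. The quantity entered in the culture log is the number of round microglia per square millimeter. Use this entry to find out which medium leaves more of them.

A hurried lectin count can understate total microglia, because ramified cells may be too faint to distinguish from astrocytes. Totals therefore need Iba1 or CD11b. This log, however, records only round cells per unit area. IB4 labels those brightly, and ramified cells enter neither the numerator nor the denominator, so count as usual.

1. Use sister coverslips stained together, so that staining differences do not resemble an effect of the medium.
2. Photograph at least ten random fields per culture at one exposure. Choose them without viewing the lectin, because bright clusters attract the eye.
3. Hand-score some coded images to set the intensity threshold and size limits. Judge brightness against adjacent astrocytes, since they supply the background.
4. Run particle counting with those settings unchanged. Round microglia are uniform enough in size for this to work well.
5. Divide each culture's count by the area imaged, and compare the media. Label the result "round IB4-bright cells per square millimeter" so that later readers know what was counted.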